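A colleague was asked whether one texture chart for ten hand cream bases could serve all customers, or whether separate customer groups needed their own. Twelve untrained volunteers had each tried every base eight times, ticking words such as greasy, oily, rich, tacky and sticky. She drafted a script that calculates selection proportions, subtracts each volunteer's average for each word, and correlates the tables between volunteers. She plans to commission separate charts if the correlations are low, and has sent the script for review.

**Review**

The script could recommend separate charts for people who differ only in vocabulary. If one volunteer starts ticking "greasy" at the same base where another starts ticking "rich," they agree on where the texture changes but get no credit for it. Removing averages leaves those changes in separate columns. Base the decision on distances between creams, calculated within each volunteer.

1. Keep each base-by-word table of proportions, excluding any trials where nothing was felt.
2. Run principal component analysis per volunteer, with columns centered but not standardized. Retain 95% of the variance.
3. For every two bases, calculate d(a,b) = √Σₖ(scoreₐₖ − scoreᵦₖ)². This is the essential repair, since distance does not depend on which words changed.
4. Divide each matrix by its maximum so that matrices can be averaged on a common scale.
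5. Extract the 45 unique distances, omitting the diagonal, and calculate Pearson's r for each pair of volunteers. Report the mean, with the word correlation as a measure of shared vocabulary.
6. Jackknife volunteers for a confidence interval, because pairs are not independent. Estimate chance by shuffling each person's base labels, moving rows and columns together.
7. Correlate each person's distances between random halves of their trials. Reliability is about 2r/(1+r), and low values warn that apparent disagreement may be noise.
8. Plot the matrices and recalculate within any obvious clusters. Regress distances on differences in oil content or viscosity to see whether sheer heaviness explains them.

If agreement survives these checks, build one chart from the averaged matrix. Consider separate charts if reliable volunteers show different patterns. A common chart would show which bases feel alike, without establishing identical sensations or common labels. The method has had little validation, so check a selection of pairs against direct ratings of difference before commissioning anything.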